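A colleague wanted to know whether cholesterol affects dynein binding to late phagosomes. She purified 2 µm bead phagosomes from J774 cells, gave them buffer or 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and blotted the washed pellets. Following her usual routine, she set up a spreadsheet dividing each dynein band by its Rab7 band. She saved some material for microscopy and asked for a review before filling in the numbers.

That spreadsheet could report twice as much dynein when none has been gained. This treatment can strip roughly half the Rab7 while leaving the motor attached, and 1 divided by 0.5 is 2. Switching to flotillin would not help, since it leaves to a similar extent.

The essential repair is to compare equal numbers of phagosomes. She should read each suspension at 600 nm, convert optical density to bead concentration with a standard curve, and rerun matched samples within the blot's linear range. Dynein and Rab7 then get separate columns, each relative to buffer. Other groups do not all see the same retention, so she should establish hers across 10–30 mM, confirming extraction with filipin.

The saved material can reveal what the blot misses. She should stain dynein and trace at least 20 circumferences per condition, blind to treatment. A steady mean with a smaller standard deviation along each trace would suggest that clusters have dispersed. Such phagosomes can move poorly despite carrying their full complement of dynein.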